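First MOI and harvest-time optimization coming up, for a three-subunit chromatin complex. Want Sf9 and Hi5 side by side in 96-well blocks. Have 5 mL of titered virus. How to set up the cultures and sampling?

I'd test MOIs of 0.1, 0.5, 2 and 5 in both lines, harvesting at 48, 72 and 96 hours. Triplicates plus uninfected controls take 30 wells per time point. Give each harvest its own block, since repeated sampling changes the volume and aeration.

Use 2-mL wells with 500 to 600 µL of culture and a breathable seal, humidified at 27 °C. For round U-bottom wells, start at 1,200 rpm on a 3-mm orbit. At lower speeds, Hi5 and swollen, infected Sf9 can settle, and infected cells also need more oxygen, so good uninfected Sf9 growth can mislead you. Square wells mix more readily and may manage at 800 to 900 rpm, but need their own test. With either shape, check that the seal stays dry, and look for sediment in Hi5 and infected wells immediately after stopping the shaker. If you only have a 25-mm shaker, use 24-well square blocks with 2.5 to 3 mL at about 250 rpm.

Start with log-phase cells above 95% viability, Sf9 at 1.5 × 10^6/mL and Hi5 at 1 × 10^6/mL. Infect 6 mL per condition, then dispense, mixing often. For MOI 2, make an extra 20 mL of each line for a 125-mL reference flask. Virus volume is MOI times cell number divided by titer, so at 10^8 pfu/mL the whole experiment takes about 2.2 mL. Below about 5 × 10^7, drop MOI 5 and shrink the flask cultures. I'm assuming one virus carries all three subunits; otherwise, begin at 1:1:1 and optimize ratios afterward.

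At each harvest, record count, viability and diameter, then pellet at 500 × g and freeze. Cells at high MOI should have swollen and stopped dividing by 48 hours. Lyse everything together with nuclease and protease inhibitors, then extract at about 300 mM salt, because chromatin complexes are easily lost with the nuclei. Pull down through the tagged subunit and run total, soluble and eluted fractions.

Choose the condition giving the most intact complex with all three subunits in proportion, which may come before total expression peaks. If the flasks clearly outperform matching wells, fix mixing and aeration before trusting the ranking. Confirm your best two conditions at 50 mL before scaling up.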